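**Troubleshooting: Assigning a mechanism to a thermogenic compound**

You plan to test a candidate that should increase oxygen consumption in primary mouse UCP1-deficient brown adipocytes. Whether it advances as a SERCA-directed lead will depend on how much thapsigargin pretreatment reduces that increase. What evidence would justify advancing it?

**Risk:** Thapsigargin itself elevates these cells' resting respiration. With isoproterenol, the peak stays put, so the smaller increment resembles inhibition. Whether your compound and conditions behave likewise has to be measured.

**Fix:** Start recording before injecting thapsigargin or vehicle, read for an hour, then add the candidate. Subtract the pre-thapsigargin and post-thapsigargin baselines from the peak in turn. A lower peak needs a toxicity check, while an unchanged one cannot exclude dependence.

**Decision:** Advance the compound as SERCA-dependent only with support from separate, verified SERCA2 knockdown and calcium chelation tests.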